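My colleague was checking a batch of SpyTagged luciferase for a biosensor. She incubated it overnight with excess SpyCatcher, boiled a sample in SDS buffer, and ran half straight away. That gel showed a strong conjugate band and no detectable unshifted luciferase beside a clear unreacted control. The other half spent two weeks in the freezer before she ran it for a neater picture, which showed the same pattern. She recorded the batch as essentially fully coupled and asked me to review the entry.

The entry can be approved as written. Keeping boiled samples can inflate a coupling measurement when free SpyTag and SpyCatcher both remain, since they may continue reacting in the tube. Here, the half that she ran straight away already showed no detectable free luciferase. The reaction was essentially complete before storage, leaving the spare SpyCatcher almost nothing to join. She can use the neater picture, note when it was run, and report complete coupling within the gel's detection limit. No further storage control or repeat reaction is needed for this batch.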